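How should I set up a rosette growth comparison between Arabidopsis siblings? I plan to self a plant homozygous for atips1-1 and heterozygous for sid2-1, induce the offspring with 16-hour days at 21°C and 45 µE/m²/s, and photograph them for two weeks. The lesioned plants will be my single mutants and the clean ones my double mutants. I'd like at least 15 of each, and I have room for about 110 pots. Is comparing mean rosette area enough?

Comparing means is fine once you have grouped the plants by genotype. As planned, about two thirds of your "double mutants" would be heterozygotes. Although sid2-1 is normally recessive, one copy prevents visible lesions in atips1-1, so the family gives about three clean plants per lesioned one. Looking alike for lesions does not establish that two genotypes grow alike.

1. Size the family for two classes that each make up one quarter. Choose N so that Np − 2√(Np(1−p)) is at least 15, with p = 0.25. Growing 96 plants gives 24 − 8.5, or about 15.5. That provides about 97.5% confidence for each class, or about 95% for both together. Sow extra to cover germination losses.

2. Fill the remaining pots with known atips1-1 single mutants, sown on the same day and spread among the family.

3. Raise everything for two weeks on half-strength MS in 12-hour days, then for at least a week on soil in 8-hour days. Keep both soil stages at your stated temperature and light level. Induce all the plants together, since older plants form fewer lesions.

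4. Number and photograph each plant at the switch to 16-hour days. Lesions typically appear four days later. If the controls stay clean, correct the induction before going further.

5. Genotype the family for sid2-1 by PCR, taking tissue after the last photograph so that sampling doesn't alter rosette area. Expect roughly 24 plants with no copies, 48 with one and 24 with two.

6. Calculate each plant's growth from its starting area, and summarize the three genotypes separately. If you save double-mutant seed, take it only from confirmed homozygotes, as clean heterozygotes will give some lesioned offspring.

For your single-versus-double comparison, use the plants with zero and two sid2-1 copies, and report the heterozygotes as their own group.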